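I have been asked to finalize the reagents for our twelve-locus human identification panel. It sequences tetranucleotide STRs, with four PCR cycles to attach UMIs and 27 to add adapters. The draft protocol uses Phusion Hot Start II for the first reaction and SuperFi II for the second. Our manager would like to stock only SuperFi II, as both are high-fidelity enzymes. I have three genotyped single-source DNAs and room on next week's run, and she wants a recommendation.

My first instinct is to agree, since both enzymes proofread, both have DNA-binding domains, and only four cycles would change. But stutter comes from strand slippage, which neither feature reliably predicts. I should provisionally expect this swap to double it.

Those four cycles can matter more than the whole adapter PCR, even in raw reads. An early slip can also take over a UMI family. Consensus should cut stutter roughly threefold with either enzyme, leaving the relative gap intact. So I need to measure the barcoding step first.

1. I will use Phusion as the baseline. Each 10 µL gets 0.1 U enzyme, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA, for four cycles with six-minute annealing near 59 °C.
2. I will barcode the same three DNAs with SuperFi II in its own buffer, keeping the adapter enzyme fixed.
3. I will check the fraction of reads assigned to STRs, because an enzyme may struggle when it and the primers are this scarce.
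4. At each locus, I will divide reads one repeat short (n−1), reads one repeat long (n+1) and other erroneous reads separately by all assigned reads. I will repeat that after consensus, requiring three reads per family.
5. I will inspect families with a wrong consensus. If the true sequence is absent, the error probably arose during barcoding.
6. Only then will I consider the adapter enzyme, where I expect smaller gains. Stutter thresholds must be measured for the final pair, and again after any enzyme or lot change.

The evidence for a doubling is narrow, and lots or cycling conditions may shift it, so our own measurements will decide. Until then, my recommendation is to keep Phusion for barcoding.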